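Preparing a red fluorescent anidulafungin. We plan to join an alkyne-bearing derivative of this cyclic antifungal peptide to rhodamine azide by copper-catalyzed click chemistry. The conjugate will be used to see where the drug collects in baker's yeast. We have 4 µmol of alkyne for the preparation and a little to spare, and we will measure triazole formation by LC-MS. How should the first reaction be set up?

Put 2,2′-bipyridine in the first attempt. Copper and ascorbate alone may seem enough for a peptide without free amines, but the related drug caspofungin, as its Boc-protected propargyl derivative, can give no triazole with fluorescein azide without a ligand. With bipyridine it couples in good yield. That benefit is known with copper(I) iodide in DMF on a few micromoles. For anidulafungin and rhodamine it is unproven, so use this recipe as the starting point.

1. Dissolve 4 µmol of alkyne and 8 µmol of rhodamine azide in DMF, for a final volume of 0.5 mL. This gives 8 mM peptide and makes the cheaper partner the one in excess.

2. Add 0.8 µmol of copper(I) iodide, 0.8 µmol of bipyridine and 1.6 µmol of sodium ascorbate. Copper(I) is the catalyst, bipyridine is its ligand, and ascorbate keeps the metal reduced. These loadings are a reasonable guess, but the ligand is the ingredient most important to remember.

3. At the same time, use the spare alkyne for a 25 µL reaction with identical concentrations and no bipyridine. Results differ between labs, and this vial shows what the ligand does for your material.

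4. Stir both vials in the dark for four hours at room temperature. Two hours at 60°C is an alternative, since the need for heat is unsettled. Keep both at the same temperature so that the ligand is the only difference.

5. Dilute a sample of each equally and run LC-MS. Compare the remaining alkyne and the peak at the triazole mass. Fluorescence alone cannot tell you whether coupling occurred, because the unreacted dye also glows.

6. Purify the conjugate from the main vial once LC-MS shows good conversion. If that vial outperforms the small one, write bipyridine into the standing procedure for this probe.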